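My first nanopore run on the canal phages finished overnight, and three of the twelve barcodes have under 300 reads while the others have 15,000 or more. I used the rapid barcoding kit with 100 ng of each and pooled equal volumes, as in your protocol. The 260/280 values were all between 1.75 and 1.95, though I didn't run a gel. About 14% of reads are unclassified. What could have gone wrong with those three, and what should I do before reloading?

Most likely those three had less DNA than you thought, especially if measured by NanoDrop, which also counts RNA and free nucleotides.

- Remeasure with Qubit dsDNA HS and adjust the input if low.
- Check 260/230. Below about 1.8, suspect carryover inhibiting the transposase, and do a 1x bead cleanup.
- Run a gel beside a good sample, and extract again if degraded.

Your 14% unclassified is ordinary for this kit. Prepare those three again with unused barcodes, which also covers a bad well or missed addition, and include one good sample as a control. Nuclease wash the flow cell and check pores before reloading.

If clean, intact DNA fails again, suspect modified bases and try the rapid PCR barcoding kit.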